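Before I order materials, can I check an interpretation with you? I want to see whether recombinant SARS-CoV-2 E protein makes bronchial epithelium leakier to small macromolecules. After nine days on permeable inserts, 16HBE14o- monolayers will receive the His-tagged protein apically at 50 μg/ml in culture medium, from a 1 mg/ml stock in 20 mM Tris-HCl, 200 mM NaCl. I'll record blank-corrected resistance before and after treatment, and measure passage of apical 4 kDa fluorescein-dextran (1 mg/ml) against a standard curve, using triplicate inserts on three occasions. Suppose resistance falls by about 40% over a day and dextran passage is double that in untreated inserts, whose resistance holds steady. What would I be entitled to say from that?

Starting at the stock tube, I see a twentyfold dilution, so the buffer supplies 1 mM Tris and raises osmolality by only roughly 5–10 mOsm/kg. That is far too little to plausibly cut resistance by 40%, though I'd add matching buffer to the controls.

On the cells, hydrophobic E protein may aggregate or stick to plastic. That lowers the effective dose without creating a leak. Any accompanying endotoxin or detergent arrives too, so I'd check the supplier's specification, although the stated buffer contains no detergent.

Then I follow the dextran. It could pass between cells, through gaps left by dying cells, or in vesicles. Vesicular transport or free fluorescein would not explain the fall in resistance, so the two measurements together point to a real leak. They cannot distinguish loosened junctions from limited cell damage.

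I would be entitled to say that this E protein preparation, applied apically at 50 μg/ml for a day, weakens the 16HBE14o- barrier and roughly doubles its permeability to 4 kDa dextran. Claiming a specific tight junction mechanism would need viability measurements and junction staining, and the result would not establish that the same happens during infection.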